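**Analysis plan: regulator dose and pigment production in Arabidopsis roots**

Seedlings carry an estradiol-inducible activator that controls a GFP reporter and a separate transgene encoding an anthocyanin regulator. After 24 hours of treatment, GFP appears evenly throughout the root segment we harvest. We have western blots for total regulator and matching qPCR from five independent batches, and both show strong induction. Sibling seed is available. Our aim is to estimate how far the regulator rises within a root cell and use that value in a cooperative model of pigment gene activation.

**Primary measurement.** We will establish what share of cells accumulates the regulator before assigning any cellular dose. GFP maps the activator's activity, but the regulator's synthesis and turnover may vary between cells. Agreement between blots and qPCR cannot settle this, since both pool the segment.

Treated and mock-treated roots will be immunostained for the regulator at the seedling age, estradiol concentration and harvest time used for extracts. Cells will be identified from DAPI alone, to retain those without signal. We will record unsaturated, background-corrected intensities.

**Decision rule.** A shift shared by all cells will justify using the bulk protein ratio, B, directly. Otherwise, mock-treated roots will define a positivity threshold, and each seedling will yield a responding fraction, f.

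**Estimation.** Mean induction among responders will be R = [B − (1 − f)r]/f, with r denoting the remaining cells' level relative to baseline. Where those cells are unchanged, this becomes 1 + (B − 1)/f. Thus, if one cell in five responds, its increase above baseline is five times what the blot suggests.

**Assumptions and uncertainty.** The formula requires similar cell sizes and baselines, which we will examine in the images. Overlooked weak responses would inflate R, and unresponsive tissue carried into the extract would deflate it. Intervals will come from bootstrapping batches, repeated across thresholds. We will check R against staining intensity, recognizing that nuclear signal need not track total protein.

**Prediction.** The model will be run at R and at r, and the outputs weighted by f and 1 − f. A cooperative response cannot be recovered from the average input. We also expect cell-autonomous changes in pigment transcripts to be diluted in extracts.

**Contingency.** Should staining fail, B will be reported as a segment average, with predictions across plausible fractions. Evidence for patchy accumulation under a uniform driver is narrow and does not tell us whether to expect it in roots.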